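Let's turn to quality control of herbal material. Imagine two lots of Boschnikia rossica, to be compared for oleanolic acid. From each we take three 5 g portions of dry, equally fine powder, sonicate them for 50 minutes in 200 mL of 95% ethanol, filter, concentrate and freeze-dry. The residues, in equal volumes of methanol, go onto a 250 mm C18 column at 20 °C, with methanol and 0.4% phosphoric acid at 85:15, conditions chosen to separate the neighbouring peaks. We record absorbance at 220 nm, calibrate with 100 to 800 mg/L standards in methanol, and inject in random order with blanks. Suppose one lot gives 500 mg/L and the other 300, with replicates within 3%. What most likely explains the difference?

I have a gap of 200 mg/L between lots matched for mass, dryness, particle size, extraction and final volume, so I am asking whether anything in the measurement could create that much signal.

My first thought is that the standards are in clean methanol while the samples are crude extracts. Could the matrix change the response? That would matter with electrospray mass spectrometry, where compounds compete for ionisation, but ultraviolet absorbances simply add to a good approximation. Oleanolic acid reaches the detector in the same mobile phase either way, the injection solvents match, and both readings lie within the calibration range. I see no credible route to a 40% suppression in one lot.

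Something hiding under the peak could add signal, since 220 nm is unselective and the isomer ursolic acid elutes nearby. However, the conditions were chosen to separate the neighbouring peaks, and a hidden compound would have to supply at least two fifths of the richer lot's peak to explain the gap. Slight residual overlap would not do that, and the random order and blanks make drift or carryover unlikely contributors.

I conclude that the lots most likely differ in their content of ethanol-extractable oleanolic acid, with one yielding about 1.7 times as much per gram of dry powder. Growing site, harvest stage or the proportions of plant parts could lie behind that, although these measurements cannot say which.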